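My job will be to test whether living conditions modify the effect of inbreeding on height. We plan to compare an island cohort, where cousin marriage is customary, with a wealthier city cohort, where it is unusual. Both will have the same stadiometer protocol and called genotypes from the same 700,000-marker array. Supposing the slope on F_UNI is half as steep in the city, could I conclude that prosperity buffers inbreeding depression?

Most people would first ask about technical differences between sites, but the array and height protocol are shared. What bothers me is comparing two slopes when the predictor may be more reliable in one group. A slope is discounted by the fraction of the predictor's variance that is noise. Where the true quantity hardly varies, the same noise makes up a larger fraction, so identical effects can look different.

The true quantity for me is probably homozygosity at rare recessive variants, and the noise is the coincidental homozygosity at common SNPs that F_UNI picks up. Islanders should differ enough in real inbreeding to swamp it, while city dwellers may not. I could therefore get a halved city slope with no buffering at all, and credit prosperity with an artefact.

I should make the comparison with F_ROH, since long runs of homozygosity are inherited from a shared ancestor, rare variants included. In each cohort I will call runs over 1.5 Mb, without imputation or pruning, divide total kilobases by 3,000,000, and regress height on that with age, sex and ten principal components.

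Not every laboratory finds this advantage, so I will check whether each cohort's F_UNI slope is about var(F_ROH)/var(F_UNI) of its F_ROH slope. I will entertain buffering only if the two F_ROH slopes differ by more than their uncertainty allows.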